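After a night in bafilomycin, a protein bound for destruction in lysosomes may be found sitting in the Golgi. The drug is meant to stop lysosomal digestion, but its target pump acidifies both compartments, and export probably stalls. The protein's usual destination is obscured.

Aminooxyacetate brings a similar surprise. Intended to inhibit bacterial hydrogen sulfide production, it can increase the gas released, probably because sulfide-consuming enzymes use the same cofactor as its target. In each case, common machinery exposes a neighbouring process to the drug.

**Worked case**

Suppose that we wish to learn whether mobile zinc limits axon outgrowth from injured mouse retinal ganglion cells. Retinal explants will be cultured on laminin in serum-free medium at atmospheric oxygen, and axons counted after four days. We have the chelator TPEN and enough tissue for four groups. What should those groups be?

The proposed tool recognises a chemical property that its target shares with others, so their responses will be mixed together. What the pump and cofactor are above, metal binding is here, and the neighbour is copper. If copper also limits outgrowth, the benefit of removing it will be booked to zinc.

Tight cellular binding does not protect Cu(I), since oxygen turns whatever TPEN captures into securely held Cu(II). Nor would a zinc-loaded group help, because it loses the ability to take either metal.

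Choose vehicle, TPEN, the membrane-permeant Cu(I)-selective chelator PSP-2, and PSP-2 preloaded with equimolar Cu(I). Titrate each for neuronal survival, beginning below 1 µM for TPEN. Extra outgrowth with PSP-2, abolished by loading, implicates copper. If only TPEN works, confirm that PSP-2 lowered copper before favouring zinc.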